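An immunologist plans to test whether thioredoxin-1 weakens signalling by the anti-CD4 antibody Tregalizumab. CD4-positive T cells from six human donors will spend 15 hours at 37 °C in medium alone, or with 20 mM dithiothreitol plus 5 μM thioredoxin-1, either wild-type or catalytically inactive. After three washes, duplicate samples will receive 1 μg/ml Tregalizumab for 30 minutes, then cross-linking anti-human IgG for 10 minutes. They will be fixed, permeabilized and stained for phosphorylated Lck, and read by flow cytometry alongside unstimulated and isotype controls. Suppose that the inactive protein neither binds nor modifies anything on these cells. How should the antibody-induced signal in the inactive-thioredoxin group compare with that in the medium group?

Let's start with what we measure. Induced phospho-Lck requires Tregalizumab to bind CD4, the secondary antibody to cluster it, and a healthy cell to respond. If we erase the inert thioredoxin from the board, we are still comparing medium with 15 hours in 20 mM dithiothreitol (DTT).

Could DTT alone weaken binding? Tregalizumab recognises a conformational epitope in CD4 domain 2, whose disulfide is unusually easy to reduce. Thioredoxin accelerates that reduction, but DTT can do it directly. For us to ignore this, the uncatalysed reaction would have to be negligible overnight, yet a few millimolar DTT can reduce susceptible surface disulfides within an hour. Washing removes the DTT, protecting the antibodies we add next, and may permit some reoxidation, but we cannot count on full recovery.

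Could the signal also fall with binding intact? DTT causes endoplasmic reticulum stress at roughly a tenth of this concentration, so we should expect substantial impairment and probably cell death. Washing won't reverse that, and subtracting the unstimulated baseline won't correct for cells that cannot respond.

We should therefore expect a lower induced signal in the inactive-thioredoxin group than in medium, possibly so low that wild-type enzyme has little left to remove. To isolate thioredoxin's contribution, we should use pre-reduced, desalted protein or thioredoxin reductase with NADPH, with matched controls. A DTT-only arm, together with viability, Tregalizumab binding and a reduction-insensitive CD4 stain, would help us separate epitope loss from general damage.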